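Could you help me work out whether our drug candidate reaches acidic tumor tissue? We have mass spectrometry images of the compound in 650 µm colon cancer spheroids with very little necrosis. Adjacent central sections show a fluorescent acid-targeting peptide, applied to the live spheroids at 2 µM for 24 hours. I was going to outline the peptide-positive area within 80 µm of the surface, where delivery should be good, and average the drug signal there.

Move your outline inward, or you could overstate drug delivery to acidic tissue. If your probe is pH-low insertion peptide (pHLIP) variant 3, a day of acid-driven accumulation should overcome its limited penetration. The core should far outshine the moderate, nonspecific rim, with a dip between them at about 50-100 µm. Confirm this across the full radius, since the evidence covers only one colorectal line, and run non-inserting K-pHLIP in parallel. Outline the region past the dip where only pHLIP rises, then average your drug signal inside it.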